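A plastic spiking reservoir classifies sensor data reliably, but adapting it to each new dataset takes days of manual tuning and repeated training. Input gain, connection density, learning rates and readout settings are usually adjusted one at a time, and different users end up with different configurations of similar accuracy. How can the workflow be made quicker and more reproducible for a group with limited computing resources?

Replace the manual tuning with one scripted, fixed-budget search, and avoid retraining the reservoir for settings that only affect the readout. Different configurations with similar accuracy suggest a broad range of good settings, so aim for a reliable default with a little adjustment per dataset.

- Standardise the inputs first. Scale each channel using training data only, then automatically calibrate input gain on a short sample to reach the firing rates seen in your successful runs. This removes much of the variation between datasets.
- Cache the reservoir's spike counts or filtered traces. Fit a ridge readout offline, where cross-validating regularisation and time windows is cheap.
- Search only three or four parameters together, such as gain around its calibrated value, recurrent weight scale and learning rate. Fix density at a previously successful value, since its effect overlaps with weight scale. Try 30 to 40 random or Sobol configurations on logarithmic ranges, including your existing good ones.
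- Stop poor candidates early. Reject silent or saturated networks immediately, run the rest on about a quarter of the training data, and promote the best third. Check once that short runs rank candidates sensibly, because they can penalise slow learning rates.
- Repeat the top three with three to five seeds. Use an agreed tie-break, such as the lowest spike count within one standard error of the best, so everyone chooses the same way.

Split the data by recording session or sensor, since overlapping windows inflate accuracy, and reserve a test set for the final choice. Save the configuration, seeds, splits and code version automatically.

Before building all this, compare the plastic reservoir with a frozen, previously trained one on two or three old datasets. If training shifts the excitation/inhibition balance, also try a never-trained random reservoir, since plasticity may help mainly by keeping firing asynchronous and irregular. Draw weights from the initial distribution, scale inhibition to the trained ratio of mean inhibitory to excitatory strength, and check that rates and synchrony match with plasticity off. Include your hardest dataset, as difficult or sequence-dependent tasks may need learned connections.

If either fixed reservoir gives similar accuracy, adaptation reduces to calibrating gain, one simulation pass and a readout fit. If plasticity matters and each run remains expensive, Bayesian optimisation in Optuna, started from past winners, is a good way to spend the limited runs.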